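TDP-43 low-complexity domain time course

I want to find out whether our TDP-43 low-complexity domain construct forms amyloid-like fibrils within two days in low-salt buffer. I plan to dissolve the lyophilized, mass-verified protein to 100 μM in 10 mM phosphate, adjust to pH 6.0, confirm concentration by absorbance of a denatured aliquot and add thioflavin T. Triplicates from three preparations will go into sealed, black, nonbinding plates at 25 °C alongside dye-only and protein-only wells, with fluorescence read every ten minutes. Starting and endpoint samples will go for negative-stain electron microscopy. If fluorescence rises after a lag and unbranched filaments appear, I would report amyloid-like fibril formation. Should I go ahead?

This domain readily phase-separates, so I first wonder whether condensates could pass for fibrils. At 100 μM and pH 6.0, droplets are plausible even in low salt, and they can concentrate thioflavin T and raise its fluorescence. However, the claim requires both a lagged rise and unbranched filaments by electron microscopy, which droplets alone would not provide. Fibrils that grow out of condensates would still count.

Lyophilized protein may also contain aggregates that survive dissolution. The starting grids should reveal abundant pre-existing filaments, and a low baseline followed by a rise would indicate growth during incubation. Rare seeds could escape detection and shorten the lag, which would matter for measuring nucleation rates. The question here is only whether this construct forms fibrils under these conditions, and three preparations guard against one unusual batch.

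On the chemistry, residual acid from purification could overwhelm dilute phosphate, but the pH is adjusted after dissolution. Phosphate buffers only modestly at pH 6.0, yet little in a sealed well should drive a large drift, and thioflavin T works well there. The domain contains tryptophan, so absorbance is a suitable concentration measure, with denaturation limiting scattering. Dye-only and protein-only wells cover optical background.

Phosphate can precipitate uranyl stains, but routine grid washing usually deals with this concentration, and such deposits would not explain the fluorescence curve. Nonbinding plates might slow nucleation, which would limit the meaning of a negative result without undermining a positive one. Finally, neither method proves cross-β structure, but the term amyloid-like allows for that.

I would go ahead as planned. If fluorescence rises after a lag and filaments appear that were absent at the start, I would be quite confident reporting amyloid-like fibril formation within two days in this buffer, with little risk of being misled.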